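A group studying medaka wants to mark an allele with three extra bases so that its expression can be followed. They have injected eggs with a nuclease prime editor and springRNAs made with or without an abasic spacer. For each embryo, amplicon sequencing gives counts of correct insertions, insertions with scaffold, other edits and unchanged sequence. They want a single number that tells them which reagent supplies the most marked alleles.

Start from the fates of a cut chromosome. The editor extends one end with the insert, sometimes continuing into scaffold, and repair then closes the break. Let E, S, I and U be the fractions ending exact, scaffold-containing, otherwise altered and unchanged, so that E + S + I + U = 1.

The supply of marked alleles is the yield, Y = E. Precision is P = E/(E + S + I). Therefore Y = P × (1 − U).

An abasic spacer lowers S. It is tempting to predict a new yield of E + S, but stopping synthesis correctly does not ensure correct joining. If those molecules end up in I, neither measure changes. If they end up in U, P rises while Y stays fixed. Reagents must therefore be ranked by Y.

Raising E calls for control of the second junction. A pegRNA with about 13 nt of downstream homology probably provides this by annealing. In zebrafish embryos, such an arm raises yield severalfold, whereas the spacer gives no detectable gain.

The algebra holds for medaka, but repair may differ. Add a guide with an arm and compare Y in about ten embryos per design.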